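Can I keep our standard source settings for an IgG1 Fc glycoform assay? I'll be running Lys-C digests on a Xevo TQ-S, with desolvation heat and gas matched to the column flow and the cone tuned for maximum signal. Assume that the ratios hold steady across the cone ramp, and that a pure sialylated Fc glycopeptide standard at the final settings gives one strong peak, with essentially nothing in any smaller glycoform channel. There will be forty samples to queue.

Yes, you can keep them, and your standard is the reason.

The trouble with this assay arises when someone takes a level cone ramp as the only evidence that the ions are intact. On the TQ-S, the Lys-C IgG1 Fc glycopeptide can lose sugars in the source to much the same extent throughout a cone and offset tune. When that happens, smaller glycoforms appear at the parent's retention time, and the fix is to lower desolvation temperature, gas flow and capillary voltage together.

In the case you describe, you have looked exactly where those products would appear. With P as the standard's area and D as the coeluting area of the form missing one sialic acid, F = D/(D + P) is essentially zero. The other empty channels cover the losses that F doesn't follow. All of this applies to the settings you will actually use, so cooling the source or cutting the gas has no fragmentation left to correct.

Leave heat and gas matched to your flow, use the most sensitive cone setting and queue the forty samples.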